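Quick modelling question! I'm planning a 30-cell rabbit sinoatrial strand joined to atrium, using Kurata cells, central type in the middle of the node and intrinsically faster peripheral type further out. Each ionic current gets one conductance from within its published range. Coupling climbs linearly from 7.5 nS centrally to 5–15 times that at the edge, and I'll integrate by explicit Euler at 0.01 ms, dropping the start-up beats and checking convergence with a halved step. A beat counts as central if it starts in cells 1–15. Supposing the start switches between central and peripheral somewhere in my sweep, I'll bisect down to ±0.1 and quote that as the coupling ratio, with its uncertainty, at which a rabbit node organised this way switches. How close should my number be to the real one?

Let's draw the competition that sets the switch. Peripheral cells want to fire first, but the atrium draws current from them and slows their diastolic depolarization. The centre leads when that load outweighs the periphery's intrinsic advantage. Our threshold is therefore where two competing timings happen to balance.

We could worry about numerical error, but 0.01 ms is a small step for these cells and couplings, and halving it checks that directly. If the threshold stays put, we can set that aside.

Now let's move one conductance within its published range. Diastolic depolarization depends on a small net current left over from larger opposing ones. A change of a few tens of percent in peripheral sodium, funny, calcium or delayed rectifier conductance can appreciably alter the cell's rate or its ability to withstand atrial load. Published ranges are often at least that wide. At a ratio near 10, ±0.1 is just 1%, so even a merely proportional sensitivity would overwhelm it. Another equally defensible parameter set could move the switch by several units or remove it from our sweep. Bisection cannot reveal this, because every run uses the same set.

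We have also fixed the geometry. A strand channels atrial load through one end, whereas a real node has three-dimensional, irregular connections. That, along with the chosen 7.5 nS baseline, changes what a given ratio means electrically, probably by far more than 1%.

So we shouldn't expect the number to be close to a rabbit's at the quoted precision. As a rough judgement, it could be off by several ratio units or a factor of two, and some real nodes might not switch in this range. We should report ±0.1 as the search resolution for this particular model. Then we can sample conductances, baseline coupling and atrial load, retain sets with realistic action potentials and rates, and report the spread of thresholds and the fraction that never switch.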